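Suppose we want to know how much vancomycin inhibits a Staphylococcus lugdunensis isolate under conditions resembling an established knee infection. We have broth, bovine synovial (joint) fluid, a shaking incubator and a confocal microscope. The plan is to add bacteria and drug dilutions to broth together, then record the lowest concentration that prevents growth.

Start from what the drug meets. At inoculation, it meets dispersed cells. In shaken synovial fluid, Staphylococcus aureus then forms microscopic aggregates, which become visible clumps within hours. Dosing time therefore selects the size tested. In bovine fluid, that species can need roughly 4–30 times more drug than in broth, and severalfold more again after a six-hour wait.

If our isolate behaves similarly, broth will flatter vancomycin. However, S. lugdunensis can aggregate more slowly and stay smaller, and laboratories get differing results, so we need our own timetable.

Shake about 10^5 colony-forming units/ml in the fluid at 37°C and 200 rpm. Look hourly, and measure SYTO 9-stained aggregates at 2, 6 and 9 hours and overnight. If none develop, simply compare fluid with broth. Otherwise, dose each size that develops at matched bacterial loads, alongside broth and fluid dosed at inoculation.

"Does anyone know why S. aureus takes more drug?"

Not for certain. Shelter inside aggregates is likely, but growth state could be responsible instead. Either way, run the pilot and let it set the dosing times.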